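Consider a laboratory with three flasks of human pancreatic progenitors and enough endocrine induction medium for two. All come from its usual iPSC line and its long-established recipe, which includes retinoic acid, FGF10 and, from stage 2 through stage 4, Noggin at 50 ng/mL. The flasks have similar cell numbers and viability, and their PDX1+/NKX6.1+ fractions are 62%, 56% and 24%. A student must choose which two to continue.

Double-positive counts can include cells with intestinal features when progenitors are grown without a BMP inhibitor. In that setting, one measures CDX2 among the NKX6.1+ progenitors before trusting a ranking. These flasks, however, all received the BMP antagonist Noggin for the whole patterning period, and no change of recipe is being judged. The conventional comparison therefore holds. The student should multiply each flask's viable cell count by its double-positive fraction, continue the 62% and 56% flasks, and assess C-peptide/NKX6.1 at the end as usual.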